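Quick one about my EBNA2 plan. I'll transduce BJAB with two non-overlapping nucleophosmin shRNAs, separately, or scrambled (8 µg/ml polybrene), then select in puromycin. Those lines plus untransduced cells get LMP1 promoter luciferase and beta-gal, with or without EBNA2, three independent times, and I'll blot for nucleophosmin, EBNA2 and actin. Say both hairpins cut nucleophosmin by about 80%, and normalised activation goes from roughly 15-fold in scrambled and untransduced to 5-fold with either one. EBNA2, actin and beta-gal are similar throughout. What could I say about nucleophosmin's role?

The obvious reading is that nucleophosmin is needed for full EBNA2 activation of the LMP1 promoter. Going from 15-fold to 5-fold is a loss of about two-thirds of the activation.

What could undo that? Nucleophosmin is involved in ribosome production and growth, so my first thought is that depleted cells might simply express transfected genes poorly. But a general defect large enough to explain a threefold difference should show up in beta-gal or EBNA2, and both are steady. You're also comparing each line with and without EBNA2, so anything that affects luciferase production equally in both conditions cancels out.

An off-target effect would require two unrelated hairpin sequences to produce the same change by accident, which is unlikely. Polybrene, transduction and puromycin are shared with the scrambled line, and that behaves like untransduced cells, so the handling doesn't explain it either. Similar EBNA2 levels also mean you haven't just reduced the amount of activator.

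The straightforward reading therefore holds, assuming the three experiments agree reasonably well. Plot the normalised values with and without EBNA2 alongside the fold activation, and analyse log fold activation with each independent experiment as the replicate. The remaining 5-fold response could come from the residual 20% of nucleophosmin or from activation that doesn't need it, so I'd describe a contribution to full activity without calling the requirement absolute. Whether it acts directly at the promoter is a separate question for binding or ChIP experiments.

You could write: "Nucleophosmin supports efficient EBNA2-dependent activation of the LMP1 promoter reporter in BJAB cells. Depletion by approximately 80% with either of two independent shRNAs reduced activation from about 15-fold to 5-fold without lowering EBNA2 expression."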